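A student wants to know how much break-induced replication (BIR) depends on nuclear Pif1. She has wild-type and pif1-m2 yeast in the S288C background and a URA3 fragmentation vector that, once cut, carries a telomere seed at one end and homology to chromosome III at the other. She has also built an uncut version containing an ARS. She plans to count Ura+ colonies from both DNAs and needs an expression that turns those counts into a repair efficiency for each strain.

At equal DNA amounts, and correcting for fractions plated, linear-vector colonies scale as competence × BIR efficiency. Circle colonies scale as competence × plasmid establishment. Their ratio is therefore BIR efficiency divided by establishment, which must match between strains.

In pif1-m2, a seed-bearing circle can yield nothing despite needing no repair, so the ratio becomes inflated or undefined. Evidence covers one vector, so pilot yours. Divide instead by colonies from a URA3 CEN/ARS plasmid without telomeric sequence. Because establishment differs between plasmids, remeasure wild type with that same control.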